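On a quick reading, I'd have taken stained clumps in a flow chamber as proof that a bacterial mutant still makes some biofilm. But the gentle flow used for growth can leave settled, unattached cells in place, and they stain too. A stronger flush shows which clumps are really anchored.

What I take from this is that a measurement of presence can't tell belonging from lying nearby, and that weak signals suffer most.

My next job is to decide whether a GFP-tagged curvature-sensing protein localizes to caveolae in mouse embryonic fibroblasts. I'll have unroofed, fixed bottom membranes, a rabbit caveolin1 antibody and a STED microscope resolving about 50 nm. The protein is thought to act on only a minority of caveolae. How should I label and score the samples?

Caveolin1 spots are my chamber surface, and protein on adjoining structures is my loose sediment. The particular fact I need is that caveolae often sit beside clathrin coats. At this resolution, protein on a clathrin rim can spill onto a caveola, so I'd overestimate association and might claim a partner that isn't one. Randomizing coordinates destroys the adjacency, letting false overlap beat chance, and a uniform membrane control misses it too.

Unlike sediment, clathrin stays put when I rinse, so I must make it visible. I'll label the candidate with an Atto647N nanobody, caveolin1 with Alexa594 and clathrin with Alexa488, all in one sample. A real subset partner and a clathrin protein can each overlap about 20% of caveolae, so I'll score caveolae individually, for signal within 75 nm of the centre. Then I'll check whether it persists more than 100–150 nm from clathrin edges, varying that unvalidated cutoff.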